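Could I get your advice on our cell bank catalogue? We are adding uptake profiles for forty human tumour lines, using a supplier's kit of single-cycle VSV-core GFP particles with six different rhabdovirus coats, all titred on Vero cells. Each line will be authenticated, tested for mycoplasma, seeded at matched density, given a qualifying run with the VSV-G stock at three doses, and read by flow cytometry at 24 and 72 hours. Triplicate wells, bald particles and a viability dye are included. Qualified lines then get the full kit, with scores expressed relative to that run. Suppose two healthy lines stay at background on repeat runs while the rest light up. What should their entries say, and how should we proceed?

Two dark lines would not necessarily have failed to take up the particles. GFP appears only after a particle binds, enters and fuses, and the VSV core then expresses its genome. A cell that admits particles normally but suppresses the core would look just like one that keeps them out. Some tumour lines maintain an interferon-driven antiviral state, and because VSV-G uses widespread LDL receptor family members, I think such restriction is more likely than missing receptors, though I cannot be sure for any given line.

Your design already covers the mundane explanations. A dead stock would not light up thirty-eight other lines, while authentication, mycoplasma testing and matched seeding make culture problems unlikely. The viability dye and two time points argue against rapid killing or merely slow expression. Vero titres may overstate the effective dose elsewhere, since Vero cells make no type I interferon, but that leaves the cause of resistance open. Bald particles establish background and say nothing about whether the core can work.

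The qualifying rule therefore risks excluding the very lines that might prefer another coat, and dividing by a background VSV-G value would give meaningless scores. A positive result with any other coat would show that the core works and point to a VSV-G entry defect. Six negatives would remain ambiguous, because all six share that core.

I would have both entries read, "No GFP detected with VSV-G-coated VSV particles at the doses tested; uptake undetermined; relative scores not calculable." Give both lines the full kit anyway, reporting percentages positive at each dose. If either stays dark throughout, test a VSV-G-coated GFP lentivirus alongside a permissive line. Fluorescence would support the note "VSV-G entry competent, probable restriction of the VSV core," whereas another negative should leave uptake listed as undetermined.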